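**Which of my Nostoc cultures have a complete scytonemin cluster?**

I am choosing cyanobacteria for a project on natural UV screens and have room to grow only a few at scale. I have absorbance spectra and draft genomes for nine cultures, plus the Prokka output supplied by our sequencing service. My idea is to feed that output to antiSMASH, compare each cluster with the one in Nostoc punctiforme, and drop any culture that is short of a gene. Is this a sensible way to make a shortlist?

**Best answer:** A gene can be intact in the DNA and still be missing from a Prokka file. Unless told otherwise, Prokka removes coding sequences that overlap an RNA prediction, including a shaky tRNA on the other strand. antiSMASH does not look for new genes in an annotated record, so you might reject a perfectly good culture.

Use the plain assemblies, including the reference:

`antismash --taxon bacteria --genefinding-tool prodigal --cb-knownclusters --output-dir cultureA cultureA.fa`

Compare the resulting proteins and their order, keep the reference's gene names, and copy over locus tags by location and strand.

Before dropping a culture, run tblastn for whatever it seems to lack and view the expected site. A contig ending before that site settles nothing. A lone tRNA in a gene-length space should send you to Prokka's log to look for an excluded coding sequence. Distrust the tRNA if it sits antisense inside a conserved full-length frame, has mismatched stems and has more typical counterparts elsewhere in the genome.

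This failure is known from Streptomyces, and I cannot say how common it is in Nostoc. Also confirm pigment production, since intact frames do not guarantee working enzymes.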